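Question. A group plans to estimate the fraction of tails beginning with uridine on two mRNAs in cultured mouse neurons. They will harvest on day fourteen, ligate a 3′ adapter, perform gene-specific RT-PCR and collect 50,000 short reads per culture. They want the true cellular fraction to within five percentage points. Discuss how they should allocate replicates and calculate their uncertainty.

Model answer. Every observation in this design reaches the investigator by the same route. Scatter among such observations measures only what differs between them, so any displacement caused by the route is missing from the interval. Brain imagers meet this when they resample participants after one run of a randomly initialized denoiser: the ranking of pipelines looks secure, yet another run can overturn it.

Reads and cultures here are like those participants, and the library method is like the single run, except that repeating it may reproduce the error. On maternal mRNAs, ligation-PCR amplicons can report first-position uridine about as often as adenosine where other methods find little. The reason is unknown, and an overestimate in neurons is a possibility to test. The group could obtain a narrow interval far above the truth.

Position and frequency therefore need confirming in independently prepared libraries, which no recalculation from the amplicons can replace. The group should divide day-fourteen RNA between amplicons and ribodepleted RNA-seq, verify junctions against the genome, and report counts by method. A few dozen junction reads per transcript should separate a half from a few percent, although five-point precision may need hundreds. If the methods agree, variation between cultures can set the replicate number. Otherwise, they should label the amplicon fraction as possibly technical and make no claim to five-point accuracy.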